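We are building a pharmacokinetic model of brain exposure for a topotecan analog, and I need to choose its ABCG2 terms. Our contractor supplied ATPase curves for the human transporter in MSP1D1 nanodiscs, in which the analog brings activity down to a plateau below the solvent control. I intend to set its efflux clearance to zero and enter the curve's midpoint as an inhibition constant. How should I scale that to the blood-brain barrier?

The detail that matters is that your curves come from nanodiscs. ABCG2 idles quickly there, and topotecan itself reduces hydrolysis despite being a transported substrate that stimulates in liposomes. It probably makes the transporter close more slowly than it does when empty in a disc. Your analog could do likewise, in which case zero efflux would overpredict brain exposure.

Hold off on scaling and take these steps.

1. Measure ATP-dependent uptake of the analog itself into inside-out ABCG2 vesicles, with and without Ko143. Derive efflux clearance from these data, then scale by transporter abundance.
2. Request curves in proteoliposomes and a second disc preparation, reported as absolute rates. Include solvent, topotecan, Ko143 and estrone-3-sulfate, a smaller substrate that should raise even the high disc rate. The reversal is thinly documented, so resemblance to topotecan cannot settle the matter.
3. Obtain any inhibition constant from a probe transport assay, remembering that a competing substrate also inhibits.

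Do not convert hydrolysis into flux, because ABCG2 can spend roughly twenty ATP per molecule moved. Until uptake data arrive, simulate exposure both with and without efflux.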